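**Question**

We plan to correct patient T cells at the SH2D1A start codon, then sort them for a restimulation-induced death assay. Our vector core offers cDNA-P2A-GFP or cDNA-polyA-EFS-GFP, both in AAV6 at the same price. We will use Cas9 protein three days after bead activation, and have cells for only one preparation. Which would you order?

**Best answer**

Consider whether your selection marker could stay positive while the thing you care about fails. Whenever it can, the selected population looks better than it is. In ageing mutant flies, for example, a membrane stain shows long nerve branches even as their synapses deteriorate, because membrane doesn't require intact synapses.

GFP driven by EFS doesn't require a working SH2D1A promoter either. You could sort a beautifully pure population, see no rescue, and wrongly decide that restoring SAP is insufficient.

Order the P2A donor. The other layout can produce around 50% GFP-positive cells and virtually no SAP, and its polyA is no guarantee of protection. EFS may inhibit the native promoter, although that is unproven and the evidence is limited. With P2A, expression per cell is normal and GFP follows SAP. Make sure that the cDNA lacks its stop codon, add WPRE and polyA after GFP, and stay under 4.7 kb. Stain an aliquot for SAP beside healthy cells before committing the rest.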